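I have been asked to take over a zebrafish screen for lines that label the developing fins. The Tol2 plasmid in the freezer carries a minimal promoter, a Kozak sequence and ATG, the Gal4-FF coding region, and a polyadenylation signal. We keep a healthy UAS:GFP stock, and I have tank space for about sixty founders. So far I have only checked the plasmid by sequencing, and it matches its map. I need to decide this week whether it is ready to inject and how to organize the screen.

Most people would inject the plasmid as it stands, raise the fish, and cross them to the reporter. Before committing months to that, I should ask whether the activator is strong enough.

Gal4-FF is attenuated, and I know it can leave a small screen with no lines when it lacks a start codon and is made only as a fusion to a trapped protein. The likely reason is that a weak activator, made at endogenous levels and carrying a fusion partner, cannot drive visible fluorescence. For that design I would default to Gal4-VP16 and compare anything weaker against it in injected embryos.

My plasmid, however, has its own promoter and ATG. It is an enhancer trap that makes free Gal4-FF, and Gal4-FF works well when it has its own start codon. I have no reason to rebuild it, so the ordinary plan stands.

1. I will inject one-cell UAS:GFP embryos with about 25 pg of plasmid and 25 pg of transposase mRNA, keeping some uninjected siblings to judge background.
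2. I will look for mosaic fluorescence over the first three days to confirm that the injections worked. Some signal without transposase would not surprise me, since this plasmid has a promoter.
3. I will raise healthy, fluorescent larvae to fill the available tanks.
4. I will cross each adult to UAS:GFP fish and inspect large clutches at several stages, because a mosaic founder may transmit to only a few offspring.
5. I will record the number of patterns per screened founder and use that rate to plan further injections.
6. I will outcross fish with fin expression until a single insertion segregates, then map it by inverse PCR.

I can book the injection rig and keep Gal4-FF.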